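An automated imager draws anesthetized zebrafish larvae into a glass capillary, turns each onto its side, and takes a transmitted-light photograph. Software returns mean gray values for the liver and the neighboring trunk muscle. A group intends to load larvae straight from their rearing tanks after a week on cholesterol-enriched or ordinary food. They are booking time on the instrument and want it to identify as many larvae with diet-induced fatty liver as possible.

Begin with what the camera records. Lipid droplets scatter light out of the imaging path, so a liver rich in droplets has a low gray value. Lamp brightness affects liver and muscle together, which suggests the measure

R = mean liver gray value / mean adjacent muscle gray value.

A lower R means a darker liver. However, R can reveal a responder only if its liver is opaque at the moment of imaging. The number detected is therefore the number of responders multiplied by the fraction that have darkened so far.

That fraction depends on time since feeding. It is roughly two thirds in fed larvae, only slightly higher after one day without food, and close to one after two days. Fasting may shift fatty acids into the liver from other tissues, although this is unproven. Automation cannot detect opacity that has yet to develop, and extra cholesterol does not replace the wait. It follows that the booking should fall about 48 hours after the last meal.

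1. From day 5, feed 4% cholesterol by weight twice daily. Give siblings identically prepared food without the supplement.
2. On day 12, feed at 07:00 and transfer both groups to clean water without food at 09:00.
3. Withhold all food until loading at 09:00 on day 14.
4. Anesthetize and image with illumination, exposure and white balance locked. Record R and a visual score.
5. Verify that fasted controls are clear, since starvation can also load the liver with fat. Confirm lipid in a subset using Oil Red O or a droplet reporter.

The fractions above are approximate and rest on few animals. Test your strain by imaging separately housed larvae at 0, 24 and 48 hours, then adopt the interval that best distinguishes the diets. Waiting longer is not known to help. Report the result as fasting-associated steatosis, with the interval stated.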